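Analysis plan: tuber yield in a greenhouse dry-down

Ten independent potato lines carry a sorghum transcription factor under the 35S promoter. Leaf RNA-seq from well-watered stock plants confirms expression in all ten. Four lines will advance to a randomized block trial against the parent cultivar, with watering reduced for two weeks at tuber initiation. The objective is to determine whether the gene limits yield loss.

Selection will rest on expression during water deficit. Stock plant data are insufficient because stress can lower 35S activity or destabilize a transcript, masking a real benefit.

Sampling. Before the trial, all lines and the parent will be grown under both watering regimes, at the planned severity and growth stage. At least three independent leaf pools per genotype and regime will be sequenced midway through the deficit.

Ranking. The transgene will be added to the mapping reference, and counts will be normalized for library size and composition. The four lines with the greatest mean abundance under deficit will advance. Retention, defined as deficit abundance divided by watered abundance, will accompany every yield estimate, with a confidence interval based on biological replicates.

Interpretation. An isolated decline will be treated as a probable insertion effect. A decline shared by independent lines will implicate the construct, and absence of a yield benefit will then be reported as inconclusive. Yield below the parent's would need a separate explanation.

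Uncertainty. How often drought causes such losses is unknown, so the construct will be redesigned only if these samples show one.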